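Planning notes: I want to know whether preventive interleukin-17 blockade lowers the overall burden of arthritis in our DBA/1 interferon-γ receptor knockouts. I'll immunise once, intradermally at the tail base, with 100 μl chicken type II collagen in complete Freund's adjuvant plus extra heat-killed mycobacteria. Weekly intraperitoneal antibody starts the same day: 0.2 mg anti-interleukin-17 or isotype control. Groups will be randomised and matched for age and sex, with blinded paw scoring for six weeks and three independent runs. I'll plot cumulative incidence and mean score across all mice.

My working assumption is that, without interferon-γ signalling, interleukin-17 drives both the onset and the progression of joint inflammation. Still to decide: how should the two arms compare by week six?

The anti-interleukin-17 arm should have much lower cumulative incidence and a much lower mean score by week six. Most isotype controls should develop early, severe arthritis, while treated mice should stay healthy or develop later, milder disease.

Interferon-γ normally restrains interleukin-17 responses, so these knockouts mount strong neutrophil-driven joint inflammation. If interleukin-17 drives both onset and progression, blocking it from immunisation onwards should suppress both.

Including unaffected mice as zeros means that fewer cases alone could lower the mean. But my question is overall burden, and a prevented case is a real reduction in burden, so the zeros belong there. I'll keep both plots and expect clear separation in all three runs.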